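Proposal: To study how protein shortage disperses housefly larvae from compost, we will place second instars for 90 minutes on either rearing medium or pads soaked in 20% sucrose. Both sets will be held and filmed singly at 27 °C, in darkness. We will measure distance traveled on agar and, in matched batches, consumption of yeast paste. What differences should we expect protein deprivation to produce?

Review: Maggot studies usually raise concerns about heat from crowding, which holding the animals singly removes. My concern is that the deprived group also enters a different physical environment. Animals respond to what surrounds them as well as to what has been withheld, and a two-group design merges those responses under one label.

These larvae will lie in a 0.58 M solution. Drosophila larvae treated this way eat more yeast and crawl faster, but also drink about twice as much, probably because water is drawn from their bodies. Their crawling returns to near normal after 15 minutes on water, although they have had no protein. I would tentatively expect more feeding and more travel in houseflies too, but their water balance may differ. If it is similar, the proposal would overstate the role of protein and predict dispersal from poor compost on the strength of a response to syrup.

A rise in yeast consumption would not show that hunger causes the travel, and each outcome needs its own test of reversal. Please add a group moved from sucrose to plain water for 15 minutes, tested alongside fed larvae and larvae remaining on sucrose. Measure water intake as well as yeast intake, and keep all rinses short and identical. If thirst contributes, the sucrose group should drink more, and water should shorten its tracks. Treat only the difference that survives rehydration as a candidate nutritional effect.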